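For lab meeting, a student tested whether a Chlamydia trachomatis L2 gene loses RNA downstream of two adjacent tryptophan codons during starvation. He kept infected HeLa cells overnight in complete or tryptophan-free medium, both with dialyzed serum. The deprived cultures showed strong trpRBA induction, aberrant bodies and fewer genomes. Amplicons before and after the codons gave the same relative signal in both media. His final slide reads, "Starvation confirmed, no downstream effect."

The slide goes beyond the data. Tryptophan-free medium can raise trpRBA about a hundredfold and drive persistence while leaving even ytgCR, a responsive gene, without polarity. Repression probably lifts with a mild shortage, whereas downstream RNA loss needs severe depletion of charged tRNA, which leftover host tryptophan may prevent. That mechanism is inferred, and the treatment difference rests on limited work with one gene. He can check it by measuring ytgCR in the following repeat.

1. Treat infected cells with 120 µM indolmycin from 8 to 28 hours after infection to block tRNA charging. Use tryptophan-free medium, because tryptophan competes with the drug.
2. Run replete cultures and tryptophan-free cultures with vehicle alongside.
3. Confirm with interferon-gamma, which makes the host degrade tryptophan. Titrate dose and timing, starting from the 0.5 ng/mL suitable for HEp-2 cells.
4. Check that the flanking primer pairs are 95–105% efficient, then compare 2^(Ct5′ − Ct3′) between conditions.
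5. Require ytgD:ytgA to fall relative to controls before interpreting any negative. This is the essential check missing from the slide. A low value alone is insufficient, since ytgD normally sits at least fivefold below ytgA. Keep indolmycin even if withdrawal moves this ratio, because polarity across an operon does not guarantee it within a gene.
6. Measure similarly spaced amplicons in tryptophan-free groEL_1 and in ompA, which is rich in tryptophan but lacks consecutive codons for it. Long exposure may polarize ompA, so pilot the shortest treatment that shifts the positive control.
7. To examine Rho, add 25 µg/mL bicyclomycin for the last four hours. Recovery of ytgD:ytgA confirms drug activity, though failure to rescue his gene would not exclude termination.

His gene may still prove unresponsive. If its ratio falls, termination and decay both remain possible, and implicating the codons requires mutating them. Today's slide should read, "No polarity detected under medium-only limitation."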